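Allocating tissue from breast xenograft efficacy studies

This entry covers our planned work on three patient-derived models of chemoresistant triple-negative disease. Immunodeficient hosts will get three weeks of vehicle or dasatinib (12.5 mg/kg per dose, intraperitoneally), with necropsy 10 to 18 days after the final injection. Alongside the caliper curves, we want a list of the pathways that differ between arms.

1. Flash-freeze five tumors per arm per model. Although dasatinib has a short half-life, Src family kinases, their substrates and other targets stay less phosphorylated throughout this window.
2. Include tumors that regrew, because they carry the decrease too.
3. Reserve the tissue for phosphotyrosine mass spectrometry. Bulk RNA sequencing cannot replace it, since transcript responses vary by model.
4. Log the days since dosing, so nobody mistakes these for acute responses.
5. Profile treated tumors against their own model's vehicle controls before requesting another cohort, because this tissue may already answer the question.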